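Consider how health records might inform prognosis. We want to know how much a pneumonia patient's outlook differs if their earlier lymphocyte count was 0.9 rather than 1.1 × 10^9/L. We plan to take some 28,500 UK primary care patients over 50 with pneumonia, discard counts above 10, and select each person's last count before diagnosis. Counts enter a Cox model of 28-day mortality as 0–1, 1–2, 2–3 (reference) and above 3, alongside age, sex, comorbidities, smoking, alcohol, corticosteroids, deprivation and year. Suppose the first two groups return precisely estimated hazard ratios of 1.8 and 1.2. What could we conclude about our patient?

I notice that 0.9 and 1.1 fall on opposite sides of a boundary, so the model would assign them hazards differing by 1.8 divided by 1.2, or 1.5. But it would assign the same difference to 0.99 and 1.01, and none to 1.1 and 1.9. That step comes from the coding.

Could the arbitrary boundaries have created the association itself? I doubt it. Whole-number cuts chosen in advance do not manufacture a precise, graded trend, so I accept that the lowest group does worse on average.

The difficulty is applying those averages to two neighbouring values. Typical counts in the two bands might be roughly 0.75 and 1.55, about four times as far apart as ours. If risk rises smoothly as counts fall, someone at 0.9 is at the healthier end of a band that includes profound lymphopenia, while someone at 1.1 is at the riskier end of the next. For the full 50% to apply, nearly all the change would have to occur right at 1.0. I see no biological reason for that, particularly as one person's count can readily vary by 0.2 between samples.

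Spreading the difference over the gap between those typical counts gives about 1.5 to the power of one quarter, or 1.11, and somewhat more if the curve steepens at low counts.

I would conclude that our patient's outlook is probably only slightly worse at 0.9 than at 1.1, with a hazard roughly 10 to 15% higher. That is an interpolation, and the categorical results cannot establish the actual difference. To estimate it, I would model the count continuously with a restricted cubic spline, keep the same covariates, and report the contrast between 0.9 and 1.1 alongside absolute 28-day risks.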